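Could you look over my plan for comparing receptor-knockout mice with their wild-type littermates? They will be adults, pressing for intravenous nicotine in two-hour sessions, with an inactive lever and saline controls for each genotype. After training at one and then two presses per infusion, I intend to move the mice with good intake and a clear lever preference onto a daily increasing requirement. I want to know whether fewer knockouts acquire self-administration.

Your entry rule treats a mouse that takes plenty of nicotine while pressing both levers the same as one that takes almost none. In adolescent rats with 23-hour access to 30 μg/kg infusions, some animals of the first kind go on to discriminate when the requirement rises. Counting them narrows the acquisition gap between spontaneously hypertensive and Wistar rats. It isn't established that adult mice in short sessions behave this way, so arrange to see whether yours do.

1. Before starting, define substantial intake and choose the escalation sessions over which you will score preference. Use the upper 95% confidence limit of the saline mean as a starting point for the intake cutoff, and adjust it for your preparation.
2. Score each mouse over its latest three consecutive training sessions. An early acquirer needs an average active-to-inactive ratio of at least 2:1 and mean infusions above the saline limit for those sessions.
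3. Advance the early acquirers together with mice that have substantial intake and fail only on preference. This is the essential change, because a mouse you remove cannot show later discrimination.
4. Count those additional mice as late acquirers if they reach 2:1 in your chosen window, and include their demand data.
5. Subtract the knockout percentage acquiring from the wild-type percentage twice, with late acquirers first as failures and then as successes. If the gap is unchanged, the rule does not affect this comparison.
6. Report both counts beside training intake for every mouse.

The first count tells you who acquires early, and the second who qualifies given further testing. The second is not automatically truer, because retesting only failures can never lower it. If all your failing mice take saline-level amounts, early classification is enough. Otherwise, reserve chambers for the high-intake mice through to the end of escalation.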